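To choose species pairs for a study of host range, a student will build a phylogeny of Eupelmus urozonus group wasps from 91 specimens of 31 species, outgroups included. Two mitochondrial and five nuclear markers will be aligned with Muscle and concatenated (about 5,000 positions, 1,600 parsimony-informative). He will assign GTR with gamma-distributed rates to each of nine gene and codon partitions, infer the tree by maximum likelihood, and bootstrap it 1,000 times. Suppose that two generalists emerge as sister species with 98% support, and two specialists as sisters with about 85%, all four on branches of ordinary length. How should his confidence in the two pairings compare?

Let's start with what the two numbers measure. Each tells us how often a pairing returns when we resample alignment columns. With about 1,600 informative positions, partitioned models and many species sampled, we have a reasonable dataset for this question, so we need a specific reason to distrust the ranking.

One candidate is long-branch attraction, which can give strong support to a false pair. It needs unusually long branches or badly mismodelled substitution, though, and all four species sit on ordinary branches. Gamma rates and codon partitions also absorb much of the rate variation. Nor should shared host breadth pull species together, since ordinary phylogenetic markers are unlikely to converge with diet.

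The more serious candidate is disagreement among genes. The two mitochondrial markers are inherited as one locus and probably supply a large share of the variable sites. Introgression, sometimes driven by Wolbachia in wasps, or incomplete lineage sorting could give them a different history from the species, and concatenation can hide that conflict. To reverse our ranking, however, this would have to mislead us specifically about the generalists, while the five nuclear markers stayed weak or were outvoted. That is possible, but we have no sign of it, and the specialists are exposed to the same processes. It is a reason to avoid reading either percentage as a literal probability, and a look at the nuclear-only tree would be a cheap check.

So he should be more confident in the generalist pair. We would call 98% strong support and 85% moderate to good support, with the specialists probably sisters but more open to revision. Both are reasonable choices for the host-range study, among the species sampled, and any extra sequencing would be best spent on the specialist pair.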